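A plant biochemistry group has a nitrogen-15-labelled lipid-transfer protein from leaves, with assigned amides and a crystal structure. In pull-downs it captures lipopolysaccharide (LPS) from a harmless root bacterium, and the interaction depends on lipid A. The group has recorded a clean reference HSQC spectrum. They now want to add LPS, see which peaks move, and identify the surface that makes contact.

The design follows from what moves a peak. A protein exchanging rapidly between free and bound states gives one peak at their weighted average position, so Δδ = Δδmax × f, where f is the fraction bound. Since Kd = [P][L]/[PL],

Δδ = Δδmax × [L]/(Kd + [L]).

Here [L] is free, accessible ligand. Rough LPS seems the natural choice because it is small and retains lipid A, but it disperses poorly. If [L] stays far below Kd, Δδ stays near zero however many equivalents you weigh out, and detergent may not help. The hydrophilic O-antigen of smooth LPS improves dispersal without having to touch the protein. Therefore, start with smooth LPS.

Smooth LPS still aggregates, and a protein attached to a slowly tumbling micelle loses signal. This can erase whole domains at a few tenths of a mg/mL, so the titration must begin low.

1. Obtain smooth LPS free of protein, nucleic acid and capsular polysaccharide.
2. Add about 0.1 mg/mL in matched, detergent-free buffer. Use mass units because chain lengths vary.
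3. Before each further addition, divide every peak's intensity by its reference value. If intensities hold, continue to about 0.8 mg/mL, or towards 2 mg/mL for weak shifts.
4. Calculate √(ΔδH² + (0.14ΔδN)²) and flag values above twice the standard deviation of the shifts, perhaps only 0.02 ppm.
5. Check that flagged residues cluster on the structure. List vanished peaks separately, since widespread loss identifies only a domain.

Because [L] remains unknown, total LPS cannot give a Kd, and you should not expect saturation. The map shows a region without fixing a pose. Support for this approach comes from one E. coli transport system and one serotype, so use the intensity and clustering checks to judge whether it suits the leaf protein.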